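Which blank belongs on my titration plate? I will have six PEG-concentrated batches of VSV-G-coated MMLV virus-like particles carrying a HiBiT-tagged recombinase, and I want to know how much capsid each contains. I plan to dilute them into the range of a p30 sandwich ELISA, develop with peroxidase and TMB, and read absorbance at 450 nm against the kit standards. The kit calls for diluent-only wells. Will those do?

A blank has to account for whatever produces signal in the detection chemistry being used. For your plate, the diluent wells will do.

There is an assay in which these same batches need more. Concentrated MMLV/VSV-G particles give light in the lytic HiBiT assay even when nothing in them is tagged, and a buffer blank misses it. Someone measuring a scarce tagged cargo that way needs identically concentrated untagged particles as a comparison, or the background gets credited to the cargo.

You are measuring antibody-captured p30 through a peroxidase color reaction. There is no LgBiT or luciferase substrate in the wells, so that luminescent background cannot arise, whatever its source. The tag on your recombinase plays no part in the readout. Untagged particles would not even serve as a blank, because they contain p30 and would rightly read positive.

Run the standards and diluent wells as the kit directs, apply its usual blank correction, and fit the curve. Interpolate the sample dilutions that fall within range, multiply by their dilution factors, and report those capsid concentrations.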